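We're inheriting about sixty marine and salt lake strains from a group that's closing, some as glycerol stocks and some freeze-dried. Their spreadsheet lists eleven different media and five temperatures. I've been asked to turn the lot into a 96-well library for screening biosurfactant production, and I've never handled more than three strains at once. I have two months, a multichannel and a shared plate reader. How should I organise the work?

Reduce the collection to two or three groups sharing a medium and temperature, and give each its own plate. Try Marine Broth, unmodified and at about 10% salt, at 25 and 30 °C.

1. Use week 1 to sort the spreadsheet, check biosafety levels and ask the departing group about difficult strains. Handle extreme halophiles and anaerobes separately.
2. In weeks 2 to 4, revive batches of about fifteen under their listed conditions. Scrape glycerol stocks without thawing, and rehydrate dried cultures in 0.5 mL broth. Streak for purity and immediately freeze duplicates in 20% glycerol.
3. In week 5, test the shared conditions, keeping strains that refuse them in tubes. For Halomonas, LB is another option. Use 8% total NaCl, with 2% alongside as the fallback, even for strains listed at low salt. They can need more NaCl in LB than in Marine Broth, so failure at the listed level needn't mean a missing nutrient.
4. In week 6, grow each group in a deep-well plate with scattered blanks to reveal cross-contamination. Freeze a master and two working copies with glycerol at minus 80 °C.
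5. Spend weeks 7 and 8 screening supernatants from three independent stationary phase cultures by drop collapse, confirming hits by oil spreading and emulsification. You'll only need the reader for growth.

Use sterile medium as the negative control and medium with rhamnolipid or Triton X-100 as the positive at each salinity. Always spin plates before peeling off seals, since droplets easily mix neighbouring strains.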